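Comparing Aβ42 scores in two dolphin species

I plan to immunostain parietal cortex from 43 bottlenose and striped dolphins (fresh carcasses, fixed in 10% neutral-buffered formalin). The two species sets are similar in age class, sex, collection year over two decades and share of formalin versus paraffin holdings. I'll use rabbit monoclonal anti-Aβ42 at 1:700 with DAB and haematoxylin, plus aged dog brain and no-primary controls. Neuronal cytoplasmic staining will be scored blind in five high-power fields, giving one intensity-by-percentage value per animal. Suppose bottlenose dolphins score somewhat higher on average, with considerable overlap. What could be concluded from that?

Storage is the first process to size up. Formalin fixes tissue over days to weeks, but epitope masking can continue over years, whereas antigens in paraffin blocks change much more slowly. Across two decades, formalin exposure could differ roughly a hundredfold or more between specimens. To create a species difference, however, long exposure would have to be concentrated in striped dolphins. Collection years and storage types are similar, so this should mainly add scatter.

Age acts over decades too, and an adult class can span twenty years or more. Both species can live for roughly five decades, and their age classes are balanced, so a large hidden age gap has no obvious basis, although tooth ages would refine the comparison.

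Finally, DAB deposition flattens at high antigen levels, and intensity grades have a ceiling. This would tend to compress a difference rather than invent one, but it means that scores are not proportional to peptide concentration. The Aβ sequence is well conserved, making unequal antibody affinity between these close relatives unlikely.

Provided the controls behave and the uncertainty around the difference excludes zero, the reasonable conclusion is that bottlenose dolphins in this collection have modestly higher neuronal Aβ42 immunoreactivity in parietal cortex. With roughly 21 animals per species, that requires a gap of about 0.6 standard deviations, which is compatible with considerable overlap. A smaller gap would be only suggestive. The finding describes average cytoplasmic staining and would not establish greater plaque burden, Alzheimer-like disease or cognitive impairment.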